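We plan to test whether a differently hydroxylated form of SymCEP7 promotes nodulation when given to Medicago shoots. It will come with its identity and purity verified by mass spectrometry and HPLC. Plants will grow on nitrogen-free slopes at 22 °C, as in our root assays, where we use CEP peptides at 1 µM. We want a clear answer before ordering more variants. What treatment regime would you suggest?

Most people would first question whether a custom peptide is what the label says, but your analytical checks cover that. The less obvious issue is that your experience comes from an indirect route, and you're switching to a direct one. When only a trickle of a substance reaches its site of action, we learn to apply a great deal. Remove the bottleneck, and that habit may carry us well beyond the useful range.

For SymCEP7 the bottleneck is probably the root endodermis, which lies between the medium and the vessels leading to the shoot receptor. Your variant would skip it too. Tested only at root strength, it might look inactive or inhibitory even if it is an excellent promoter.

Ordinary SymCEP7 does just this. On petioles it gives fewer and later nodules at 1 µM, no detectable change at 100 nM, and more nodules from 10 nM down to 10 pM. Nobody knows why the excess inhibits, and hydroxylation could shift the curve, so your variant needs its own.

Test every tenfold step from 1 pM to 1 µM on about 24 plants, with water and 10 nM ordinary SymCEP7 as controls. Give four-day-old seedlings 10 µl on the cotyledon petioles and replenish it daily for five days. You can drop the 48-hour pretreatment that roots require, but start by inoculation, since a day's delay seems to miss the window. Count at 14 days and once earlier, make two-sided comparisons of each dose with water, and repeat independently before placing your order.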